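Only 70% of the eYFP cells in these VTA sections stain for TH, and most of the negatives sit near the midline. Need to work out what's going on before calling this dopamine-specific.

My best bet is real expression in non-dopamine neurons, especially if this is a TH-Cre mouse. Those lines are known to label cells in and around the midline VTA that have little or no detectable TH protein. However, some medial dopamine neurons stain only weakly for TH, so 70% could be an underestimate. If this is DAT-Cre, where I'd expect about 95%, staining and viral leak move to the top of the list.

I'll start with the existing sections, mapping the negatives onto the atlas and counting medial and lateral VTA separately. Then I can work through the possibilities:

- If the driver is responsible, the negatives should cluster in the interfascicular, rostral linear or interpeduncular nuclei, with well-stained neurons nearby. For the next cohort, I'd use DAT-Cre or a smaller, more lateral injection, around 200 to 300 nl at 0.5 mm from the midline in a mouse.
- If I'm missing weak TH, confocal stacks exposed for the dim medial cells should recover some positives. Negatives concentrated in the middle of the section's thickness would indicate poor penetration, so I'd restain with 0.3% Triton and 48 hours in primary. I should count only cells with a clear DAPI nucleus, since labeled processes can mimic cell bodies.
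- If the virus is expressing without Cre, the negatives should follow the injection core. The same dose in a Cre-negative littermate would test that, and the fix would be a lower titer or a new lot.

If the cells remain negative, RNAscope for Th, Slc6a3, Slc17a6 and Gad2 alongside eYFP, split across panels, should identify them. Low DAT alone won't settle it, because medial dopamine neurons often express little.

For any animals with implants, I also need the percentage beneath the fiber, since those are the cells that matter functionally. Until then, I'll describe the labeled population as 70% TH-positive VTA neurons and hold off on calling it dopamine-specific.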